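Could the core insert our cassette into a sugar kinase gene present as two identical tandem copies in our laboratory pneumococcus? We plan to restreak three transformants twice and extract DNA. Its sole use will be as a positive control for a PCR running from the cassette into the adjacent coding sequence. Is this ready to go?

Leftover donor DNA could give a misleading band, but two restreaks should dispose of it. Your request does resemble a risky kind of experiment, because the construct can enter either of two sites. Insertions in identical repeats can be recovered very unevenly, for reasons not yet understood. Someone scoring a phenotype might then declare the copies redundant without ever having disrupted the influential one.

Your three clones may well all carry the cassette in the same copy. However, your amplicon lies wholly within the cassette and the shared coding sequence, so either insertion provides exactly the same template, and you are inferring nothing about function. We can proceed as written: transform, restreak, extract, and send you DNA from a clone that gives the expected band.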